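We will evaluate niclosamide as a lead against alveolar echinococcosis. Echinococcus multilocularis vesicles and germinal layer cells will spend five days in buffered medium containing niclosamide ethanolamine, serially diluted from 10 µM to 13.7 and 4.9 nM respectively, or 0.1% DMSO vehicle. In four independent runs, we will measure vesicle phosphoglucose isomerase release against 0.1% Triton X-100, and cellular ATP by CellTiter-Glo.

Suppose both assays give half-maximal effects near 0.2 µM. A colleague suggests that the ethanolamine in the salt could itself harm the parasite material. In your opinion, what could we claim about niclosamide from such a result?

Enzyme release reports loss of vesicle integrity, while ATP reports the energy state and viability of germinal layer cells. The salt supplies one ethanolamine per niclosamide, so the half-maximal dose contains just 0.2 µM ethanolamine. This ordinary phospholipid precursor is routinely added to culture media at tens of micromolar, and even your top dose would not shift buffered pH. It is not a credible cause of the damage.

You could claim that niclosamide has potent in vitro activity against E. multilocularis, damaging vesicles and depleting germinal cell ATP with half-maximal effects near 0.2 µM. That justifies advancing it as a lead to host-cell selectivity and tissue exposure studies.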